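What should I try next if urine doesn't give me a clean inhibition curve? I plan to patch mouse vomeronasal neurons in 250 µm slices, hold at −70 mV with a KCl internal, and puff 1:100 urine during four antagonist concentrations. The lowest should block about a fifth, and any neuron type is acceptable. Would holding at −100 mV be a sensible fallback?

Best answer: Work out how big the change will be in absolute units. Whenever you measure part of an already faint signal, that part can sink into the baseline fluctuations, and a modest boost leaves little margin.

Your urine currents will be around 2–4 pA, so the lowest dose removes about 0.6 pA, roughly the recording noise. The foot of your curve could look flat even if the antagonist works. At −100 mV you can expect only about 14 pA, leaving less than 3 pA to measure.

Change the stimulus. For unknown reasons, 10 nM 17β-estradiol 3,17-disulfate (E1050) evokes around 500 pA at −70 mV in responsive neurons, making the same block about 100 pA. Search the apical layer with focal 5 s pulses, and allow time, since responders range from about one cell in eight to fewer than one in a hundred. The amplitude rests on limited recordings from mutant mice, so confirm it in yours. Then express each dose as 1 − I(drug)/I(control) within the same cell.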